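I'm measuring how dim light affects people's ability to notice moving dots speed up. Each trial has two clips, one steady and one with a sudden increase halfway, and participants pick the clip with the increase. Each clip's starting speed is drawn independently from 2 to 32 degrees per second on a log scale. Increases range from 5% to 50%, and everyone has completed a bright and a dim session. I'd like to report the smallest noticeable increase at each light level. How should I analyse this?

Fit accuracy against the full proportional increase, (v_end − v_start)/v_start, separately for each person and light level. That conventional measure suits your design.

It would mislead if the jump straddled a speed shared with the steady clip and you compared the result with ordinary speed discrimination. People could then answer from final speeds, which would differ by half the jump. Your clips start independently across a sixteenfold range, which swamps the increases and makes final speed a very poor guide. Participants have to judge what happens within a clip, so no rescoring is needed.

Fix the guessing rate at 50%, allow a small lapse rate, and read each threshold at 75% correct. Check that it falls inside your tested range. Report these thresholds as percentages of starting speed, then calculate each person's dim-to-bright ratio and give the geometric mean with a confidence interval. An interval wholly above 1 indicates that dim light raises the threshold. If you have enough trials, fit slow and fast starts separately to see whether pooling hides a difference.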